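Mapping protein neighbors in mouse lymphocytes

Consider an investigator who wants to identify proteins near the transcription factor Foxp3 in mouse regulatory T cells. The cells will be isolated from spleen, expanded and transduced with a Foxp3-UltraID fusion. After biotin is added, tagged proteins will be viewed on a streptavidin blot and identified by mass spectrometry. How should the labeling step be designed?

A blank streptavidin blot can come from a working fusion. The usual pulse of 50 µM biotin for 10 minutes labels FLYRD18 cells, yet yields no clear signal in expanded primary human T cells. The cause is unsettled. With ZFP36L1 as bait, those T cells do label after 16 hours in 500 µM biotin at 37°C, and windows of 2 to 3 hours serve when timing matters.

Mouse cells and a new bait lie outside that evidence, so the investigator should anticipate the difficulty and test for it. First verify expression, and prepare UltraID-GFP as the reference. Then cross two doses, 50 and 500 µM, with three times, 10 minutes, 2 hours and 16 hours, keeping solvent and activation state equal. Blot these beside untransduced cells, transduced cells without added biotin, and a cell line given the same construct and the usual pulse. If every sample fails, examine expression, construct and detection.

Plan provisionally for the high dose overnight, and adopt the lowest dose and shortest time that clearly exceeds both negative controls without reducing viability.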